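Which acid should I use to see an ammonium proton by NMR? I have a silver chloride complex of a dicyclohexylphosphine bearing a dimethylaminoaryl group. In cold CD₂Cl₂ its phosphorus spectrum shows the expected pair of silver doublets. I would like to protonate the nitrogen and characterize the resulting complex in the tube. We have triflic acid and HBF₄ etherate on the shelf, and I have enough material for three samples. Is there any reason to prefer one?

I would use cold HCl instead of either. A weakly coordinating anion sounds safest, but silver is labile, and precipitation of AgCl pulls it off the ligand. Expect triflic acid to give a phosphonium salt even at −70 °C. HBF₄ probably does likewise, although that is untested, and acetic acid is likely too weak. Chloride apparently binds the silver and keeps it on phosphorus in a soluble ammonium dichloroargentate zwitterion.

1. Dissolve about 10 mg in CD₂Cl₂ and take ¹H and ³¹P references at −70 °C.
2. With the tube in a dry ice bath, add one equivalent of 4 M HCl in dioxane, which is 0.25 µL per µmol. A little concentrated aqueous HCl also works, so rigorous drying is unnecessary.
3. Transfer it cold and acquire at −70 °C. Some starting complex may remain.
4. If the new phosphorus signal is shapeless, keep the sample. Warm to −60 °C and then −50 °C, looking for a broad doublet. Go no higher, because slow decomposition is likely.
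5. Look for an N–H near 10 ppm and N-methyl protons about 1 ppm further downfield than before. Confirm the site by ¹H–¹⁵N HSQC.
6. Check that the phosphorus doublet survives proton decoupling. Expect it roughly 10 ppm upfield, with an Ag–P coupling about a quarter smaller and the isotope doublets possibly merged. Phosphonium has a very similar splitting, near 500 Hz, but collapses to a singlet on decoupling and shows a proton doublet around 6.6 ppm.
7. If your probe permits, step the ¹⁰⁹Ag decoupling frequency while observing phosphorus. A silver shift a few hundred ppm downfield supports the dichloride.

This rests on one ligand and an assignment from computed NMR parameters, so check your own temperature window by repeating spectra. Do not report the product as the simple AgCl cation, or take its N–H shift as proof of hydrogen bonding to silver.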